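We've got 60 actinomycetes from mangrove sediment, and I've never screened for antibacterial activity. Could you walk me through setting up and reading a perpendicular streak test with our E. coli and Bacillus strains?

You grow each actinomycete as a band, let its products diffuse, then streak the test bacteria at right angles and look for a gap. Allow about nine days, and try a few isolates before committing all 60.

1. Choose an agar that supports both partners. ISP2 is a good start, at 25 mL per 90 mm plate, without selective antibiotics. If your isolates need salt, add 1 to 2% sea salts and check that both test strains still grow well.
2. Streak one isolate per plate in a central band about 5 mm wide, ideally in duplicate.
3. Incubate at 28 °C for seven days, or 10 to 14 for slow growers, loosely bagged to limit drying.
4. Suspend fresh overnight E. coli and Bacillus colonies separately in saline to 0.5 McFarland (OD625 about 0.1).
5. Dip a swab, press out the excess and draw it evenly from the plate edge to within 1 mm of the band. Use a fresh swab each time and keep streaks about 2 cm apart.
6. Streak a plate of the same agar without an actinomycete too, and one with a known producer if you have one.
7. Incubate for 18 to 24 hours at 30 °C, which suits both strains.
8. Check that the producer-free streaks are solid, then measure from the band edge to the start of growth. As a working guide, under 3 mm is doubtful, 3 to 10 mm is worth repeating and over 10 mm is strong. Score a negative only if the whole streak matches the producer-free one, since a test strain occasionally grows beside the band yet is inhibited farther out. Photograph any such thinning or gap, record where it starts and ends, and retest that isolate.

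Expect more hits against Bacillus, because E. coli's outer membrane excludes many compounds. Confirm hits with agar plugs or cell-free broth on a Mueller-Hinton lawn, since nutrient depletion can also leave a gap. Plugs are also the better screen if the partners won't share a medium.

Retest negatives on a second medium, such as starch casein, and freeze everything in 20% glycerol before repeated subculturing.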